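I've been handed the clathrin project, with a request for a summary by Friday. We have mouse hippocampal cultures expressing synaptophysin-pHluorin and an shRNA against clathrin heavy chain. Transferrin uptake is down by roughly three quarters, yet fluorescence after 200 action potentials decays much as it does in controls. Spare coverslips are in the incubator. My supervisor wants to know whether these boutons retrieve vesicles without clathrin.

I can't tell yet, because transferrin fails first. Retrieval can look normal with a quarter of the clathrin left and collapse near an eighth, even at body temperature. So I need to know what remains. I'll stain daily, dividing background-subtracted signal in transfected somata by that in untransfected neighbors, until I reach 10% or less. Then I'll plot same-day uptake and retrieval rates against that ratio. If retrieval holds, I'll claim only that it tolerates the loss achieved. Labs disagree on this, so I must check the threshold in our cultures.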